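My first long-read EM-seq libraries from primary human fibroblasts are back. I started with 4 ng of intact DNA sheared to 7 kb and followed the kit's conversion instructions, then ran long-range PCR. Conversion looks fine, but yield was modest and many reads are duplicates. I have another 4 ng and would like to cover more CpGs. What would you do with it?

Change the denaturation. The kit's 85 °C in 20% formamide probably breaks long strands, and additional PCR would merely recopy the survivors.

Following protection and cleanup, combine a 6.6 µL eluate containing all your DNA with 13.4 µL formamide. At about 67% formamide, 10 minutes at 80 °C separates the strands. Chill right away and add deamination reagents to 100 µL without purifying, since APOBEC tolerates this.

Expect more library. Better complexity is less firmly established, so compare duplicates and CpG coverage with your first run at matched depth.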